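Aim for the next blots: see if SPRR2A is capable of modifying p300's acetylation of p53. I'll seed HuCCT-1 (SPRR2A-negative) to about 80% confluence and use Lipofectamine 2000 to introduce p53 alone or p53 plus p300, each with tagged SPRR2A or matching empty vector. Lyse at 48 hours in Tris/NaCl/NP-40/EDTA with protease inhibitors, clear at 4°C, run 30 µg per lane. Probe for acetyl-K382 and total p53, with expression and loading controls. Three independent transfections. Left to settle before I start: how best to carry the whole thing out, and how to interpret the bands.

I'm asking whether SPRR2A can alter this acetylation, so overexpression is a fair test. It would only undermine a claim about natural protein levels.

The usual assay is cleanest in p53-null cells, whereas HuCCT-1 carries mutant p53 that both antibodies can detect. That background is present in every arm, and p300-driven signal should come mainly from cotransfected cells, so I expect it to dilute an effect at worst. An empty-vector-only lane will show its size.

The assay also relies on acetylation surviving lysis. Cold, quick handling should preserve a strong p300-driven signal, but protease inhibitors don't stop deacetylases, so I'd add about 1 µM trichostatin A and 10 mM nicotinamide to the buffer. I'd keep them off living cells, where they could mask an effect.

I'll go ahead with the four conditions at equal total DNA, confirm p300 and SPRR2A expression, and divide unsaturated acetyl-K382 signal by total p53. First, p300 should raise that ratio. If SPRR2A shrinks or enlarges the rise while p300 levels hold steady, it modifies p300-dependent acetylation. If both p53 bands move in proportion, only abundance has changed. A lower ratio could reflect either reduced acetylation or increased deacetylation, so it wouldn't establish direct inhibition of p300.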